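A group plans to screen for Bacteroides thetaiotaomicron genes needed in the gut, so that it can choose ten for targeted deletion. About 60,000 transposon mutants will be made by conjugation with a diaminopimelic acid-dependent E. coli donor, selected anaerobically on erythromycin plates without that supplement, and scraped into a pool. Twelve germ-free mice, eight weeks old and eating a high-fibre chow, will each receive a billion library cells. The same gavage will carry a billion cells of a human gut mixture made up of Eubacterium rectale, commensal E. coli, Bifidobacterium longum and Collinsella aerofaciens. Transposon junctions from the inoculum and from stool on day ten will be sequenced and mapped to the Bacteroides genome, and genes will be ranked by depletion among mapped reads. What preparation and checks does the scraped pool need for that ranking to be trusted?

Your scraped pool will probably contain some donor E. coli, so the first issue is whether that could distort the ranking. The donor cannot grow on the selection plates without diaminopimelic acid. Neighbouring bacteria might release a little in the gut, but sustained growth of a laboratory auxotroph against commensal E. coli is implausible.

Dead donors could still contribute plasmid DNA to the inoculum and be absent from stool. However, you rank only reads mapped to Bacteroides, so plasmid reads cost sequencing depth without entering the denominator. Transfer to the commensal E. coli is similarly unthreatening, because a standard suicide vector should not replicate there and any insertions would not map to your genome. DNA from the other community members drops out for the same reason. None of this justifies extra purification or passaging, which could itself skew the library.

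Could mutants disappear by chance? The dose supplies 1,000,000,000/60,000, or about 17,000 cells per mutant on average, so the gavage is ample. Establishment in the gut may be a tighter bottleneck, but the mice have no resident flora, and random losses should not recur across independent insertions in twelve animals.

Could uneven colony growth masquerade as depletion? Sequencing the inoculum accounts for unequal starting abundance. Generally slow mutants may still rank highly, but their disadvantage in the gut would be real, and you have not asked for genes needed exclusively there. Likewise, the diet and competitors define the conditions under which your result holds.

I would use the ordinary preparation: mix the scrape thoroughly, freeze glycerol aliquots with minimal oxygen exposure, dose by viable count and sequence the material actually gavaged. No special donor removal is needed. Check that the inoculum gives adequate mapped coverage of a diverse library, and choose your ten from genes with several well-represented insertions that fall consistently across mice. I am highly confident that donor carry-over will not bias that ranking, and reasonably confident that most of the strongest hits will reproduce as deletions.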